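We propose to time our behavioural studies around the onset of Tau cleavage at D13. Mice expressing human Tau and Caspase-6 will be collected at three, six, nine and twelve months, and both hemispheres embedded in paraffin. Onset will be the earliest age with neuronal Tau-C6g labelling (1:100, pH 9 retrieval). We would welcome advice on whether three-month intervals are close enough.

Before choosing intervals, consider that onset is defined here by the first appearance of a stain. A stain reports everything that its antibody binds, so the resulting date may belong to a different molecule, however finely you sample.

Under these conditions Tau-C6g labels even wild-type mice, whose Tau lacks the epitope. Neither the target nor its course with age is known. You could place onset too early, or assign one where cleavage never occurs, and embedding both hemispheres would leave no frozen tissue for checking.

This staining cannot establish cleavage, so please pilot a denaturing blot before fixing the calendar. Freeze hemispheres from the oldest group and from wild-type and Tau-only controls. Run 20 µg of each beside a standard of 200 ng of recombinant human Tau, digested with 330 ng of Caspase-6 at 37°C for one and four hours. Require a Tau-sized band that wild-type brain and undigested Tau do not show.

The blot is unproven for cleavage in vivo and can miss cut brain Tau. Schedule the series only if the pilot is positive, and even then do not label younger, band-free ages as preceding cleavage.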